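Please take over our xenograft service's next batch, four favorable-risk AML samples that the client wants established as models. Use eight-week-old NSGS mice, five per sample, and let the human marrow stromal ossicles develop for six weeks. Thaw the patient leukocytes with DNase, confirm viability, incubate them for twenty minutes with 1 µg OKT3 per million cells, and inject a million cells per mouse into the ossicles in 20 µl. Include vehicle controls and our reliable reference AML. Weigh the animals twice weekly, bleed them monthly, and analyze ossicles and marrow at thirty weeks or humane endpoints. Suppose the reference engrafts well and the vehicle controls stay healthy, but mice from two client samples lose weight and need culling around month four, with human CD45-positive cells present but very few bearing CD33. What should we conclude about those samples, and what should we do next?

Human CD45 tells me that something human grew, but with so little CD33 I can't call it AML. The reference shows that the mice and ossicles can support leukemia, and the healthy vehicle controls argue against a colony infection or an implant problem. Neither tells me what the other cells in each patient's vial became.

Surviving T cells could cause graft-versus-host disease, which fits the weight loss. Did my pretreatment actually remove those cells? Twenty minutes with OKT3 coats them, leaving the mouse to clear them. I put them straight into an ossicle, where clearance might be poorer than in blood. That explanation is untested, but it makes escape plausible, and a vigorous reference leukemia could simply have outgrown its own T cells. Slow favorable-risk AML may not have had time to appear.

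I would report both samples as inconclusive, with suspected graft-versus-host disease, and withhold them from passage. I would stain blood, marrow and ossicles from the culled mice for CD3, alongside CD19 and CD34 to distinguish B cells or CD33-low blasts. If T cells dominate, I would repeat from reserve vials, giving the OKT3-treated cells intravenously to mice with established ossicles and allowing thirty weeks. Results on delivery route are mixed between laboratories, so I would check that the change works here by adding CD3 to the monthly bleeds.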